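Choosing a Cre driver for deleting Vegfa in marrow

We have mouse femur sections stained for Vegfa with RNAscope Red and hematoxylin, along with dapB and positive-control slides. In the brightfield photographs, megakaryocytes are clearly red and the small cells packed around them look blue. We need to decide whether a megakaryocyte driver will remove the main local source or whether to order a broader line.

Most people would list the visibly red cell types and choose a driver to match. However, dark, crowded nuclei hide dots in small cells, so that list could omit sources the driver leaves intact.

1. Before ordering mice, rephotograph the same fields through a TRITC/Cy3 filter. The red deposit fluoresces, which reveals hidden dots without restaining.
2. Image dapB identically and choose cutoffs that fewer than 1% of its cells pass. Distrust diffuse signal or signal also seen in green, because bone and red cells autofluoresce.
3. Outline cells in brightfield, which shows morphology, and count their dots in the fluorescence overlay. Accept "not detected" only below the cutoffs and with a working positive control, since degraded RNA also looks blank.
4. Compare both readings cell by cell, because the evidence for masking is qualitative and concerns another transcript.
5. Consider percent positive separately from brightness, which tracks abundance only roughly. If many small cells express Vegfa, identify them with markers and consider a driver that covers them.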